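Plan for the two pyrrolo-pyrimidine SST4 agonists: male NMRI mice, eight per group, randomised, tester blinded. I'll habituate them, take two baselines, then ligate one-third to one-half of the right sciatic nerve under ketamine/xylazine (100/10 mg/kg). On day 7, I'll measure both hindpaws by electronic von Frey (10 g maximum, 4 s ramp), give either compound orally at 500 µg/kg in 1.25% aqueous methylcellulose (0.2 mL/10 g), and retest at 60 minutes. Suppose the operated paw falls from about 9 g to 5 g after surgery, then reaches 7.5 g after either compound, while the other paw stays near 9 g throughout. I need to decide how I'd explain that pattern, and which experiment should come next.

I see 2.5 g recovered from a 4 g deficit, about 60% reversal, so I'm asking what else could supply that much.

Methylcellulose is essentially unabsorbed and has no expected analgesic action. The 20 mL/kg volume is large, and restraint and stomach distension could cause stress analgesia, but that should mostly fade within an hour and tend to affect both paws. Vehicle, handling and retesting might shift the threshold a little, but I doubt they would give 2.5 g. No vehicle group is listed, so their exact share remains unmeasured.

Could the mice simply be slower? Ketamine and xylazine are long gone by day 7, but the compounds might sedate. At 2.5 g per second, the improvement equals a one-second delay. That would push the other paw to the 10 g cutoff, yet it stays near 9 g. This argues against general slowing, although so little headroom prevents me from claiming that normal sensation is entirely untouched.

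I'd explain the pattern as ligation-induced mechanical hypersensitivity, partly reversed by both orally active compounds. It doesn't yet show that SST4 mediates the effect, or where they act. Next I'd repeat the experiment in SST4 knockout mice and matched wild types, giving each genotype compound or the same volume of vehicle. I'd expect little change with vehicle, and loss of the drug effect in knockouts if the action is on target.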